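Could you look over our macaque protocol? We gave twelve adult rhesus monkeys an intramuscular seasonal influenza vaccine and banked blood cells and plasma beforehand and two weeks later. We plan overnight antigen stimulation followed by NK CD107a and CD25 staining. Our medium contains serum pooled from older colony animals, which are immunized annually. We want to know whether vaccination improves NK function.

Your serum comes from immunized animals. Its IgG could raise both markers at baseline, leaving little change. Human CD25 induction needs IgG and type I interferon, but not detectably IL-2.

For antibody effects, compare each monkey's two plasmas on its baseline cells, reading CD107a and analyzing any other vaccine separately. For cellular effects, compare visits by IFN-γ in intact and protein G-depleted portions of your pool, subtracting unstimulated controls. Stratify by cytomegalovirus status if it varies.

Human findings are mixed, with post-injection plasma raising or lowering CD107a, so pilot both comparisons in macaques.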